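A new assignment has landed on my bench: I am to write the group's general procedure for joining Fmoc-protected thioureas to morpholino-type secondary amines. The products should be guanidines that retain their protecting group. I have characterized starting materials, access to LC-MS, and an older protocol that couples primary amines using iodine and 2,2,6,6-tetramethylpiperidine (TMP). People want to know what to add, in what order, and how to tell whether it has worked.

My first instinct is to keep TMP and trim the amount for the sake of Fmoc, but that misses the real loss. The reaction passes through a carbodiimide, and TMP's bulk does not stop it from competing with a secondary amine for that intermediate. TMP-derived guanidines end up as the principal by-products.

The procedure must therefore specify N-ethylmorpholine, a mild tertiary base that cannot be trapped as a stable guanidine. I will stress that nobody should ration it. Fmoc survives a large excess, and the yield benefits.

My draft charges 1.1 equivalents of amine in dry dichloromethane, followed by 1.2 of iodine, 10–20 of N-ethylmorpholine and, last, 1.0 of thiourea. The mixture stirs at room temperature until the thiourea is used up. Evaporation, ethyl acetate extraction, a thiosulfate wash and purification follow.

Success means finding a neutral mass 33.99 Da below the sum of the partners, since vanished starting material proves little. These amounts are provisional and the evidence is narrow, so unfamiliar amines need small runs with increasing base until the yield levels off.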